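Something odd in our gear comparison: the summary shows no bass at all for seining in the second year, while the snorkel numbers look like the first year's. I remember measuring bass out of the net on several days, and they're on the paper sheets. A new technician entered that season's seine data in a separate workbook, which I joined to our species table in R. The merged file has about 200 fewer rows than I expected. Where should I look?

Look first at the species codes in the technician's workbook. Most likely bass were entered differently from your species table (another abbreviation, lower case or a trailing space), and the join dropped them. Both inner_join() and merge() discard unmatched rows silently by default.

With your own object and column names, run anti_join(seine, species, by = "species_code") |> count(species_code). If that shows about 200 rows, including the bass, you have your answer. Check for other lost species too. Clean the codes with trimws() and toupper(), recode the remaining mismatches in your script, and rejoin using left_join(), checking that the row count is unchanged and every row has a species name.

If everything matches, compare row counts in the workbook, after import and after each later step. Bass might be on a second tab, since read_excel() reads only one sheet, or a filter might be removing rows with blank values or misread dates. If they aren't in the workbook at all, enter them from the paper sheets, where measured fish may have been listed separately from the tallies.

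Before rerunning the comparison, check a few days' totals against the paper. A dropdown list of valid codes in next season's workbook will help prevent a repeat.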